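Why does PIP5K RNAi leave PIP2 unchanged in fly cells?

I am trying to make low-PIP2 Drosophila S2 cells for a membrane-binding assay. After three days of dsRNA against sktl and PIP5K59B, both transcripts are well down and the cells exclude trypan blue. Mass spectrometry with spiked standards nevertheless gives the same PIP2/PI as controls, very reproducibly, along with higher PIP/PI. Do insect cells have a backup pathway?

A ratio to PI moves with both of its lipids: its fold change is the fold change in PIP2 per cell divided by that in PI per cell. If both drop to 0.8, you get a reproducible 1.0, and constant PIP reads as 1.25. Your cells could therefore already have less PIP2. Combined PIP5K knockdown can lower PI in viable cells, although whether S2 cells respond this way needs checking.

Go back to PI over its spiked standard, compare equally seeded wells from each experiment, and use counts to allow for growth. Consider a backup pathway only if the confidence interval rules out a meaningful PI shift, or independent normalization shows that PIP2 is maintained.

That alternative, standard-corrected PIP2 per cell or per protein, can be imprecise. Replicates per group for 80% power are about 16 × (CV/d)², so a 30% coefficient of variation and a 20% change demand 36. If you cannot resolve the difference, leave it undetermined and try a 30-minute PIP5K inhibitor titration. Verify activity in fly cells, remeasure PI, and confirm with another compound.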